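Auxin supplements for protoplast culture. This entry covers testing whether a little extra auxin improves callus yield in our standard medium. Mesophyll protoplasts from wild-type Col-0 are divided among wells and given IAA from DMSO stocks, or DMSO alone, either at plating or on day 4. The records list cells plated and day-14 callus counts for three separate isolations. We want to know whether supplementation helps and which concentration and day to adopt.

A vehicle control can mislead when auxin comes from an inducible transgene, because expression without inducer may already promote callus. Such a line must be compared with wild type under every treatment. These cells are wild type, and the supplement comes from a pipette. Vehicle wells receive none of it, so the ordinary comparison with vehicle is correct.

1. Confirm from the records that plating density, base medium hormones and final DMSO concentration were equal across wells. This leaves added IAA as the only intended difference. The cells' own auxin is part of the baseline you want to improve on.
2. Pair each IAA well with the vehicle well from the same isolation and addition day. Both preparation quality and handling can affect yield.
3. Average any subsamples within each well and scale to the whole well. Several fields from one well are not independent replicates.
4. Calculate percentage efficiency as 100 × calli ÷ protoplasts plated, so that all preparations share a scale.
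5. Fit concentration, day and their interaction, with isolation as a block. Treat concentration as categorical, because auxin responses can rise and then fall.
6. Compare each concentration with its matching vehicle, applying Holm's correction across the comparisons. Report differences with confidence intervals, since three isolations may leave a modest benefit uncertain.
7. Plot efficiency against concentration for each day, showing every isolation. This reveals whether one unusually good preparation drives the result. To claim that one day is better, compare the two gains directly.
8. Choose the concentration and day with the largest consistent gain, and confirm them with a fresh isolation, because the best of several conditions tends to look better than it is. If none improves on vehicle, keep the standard medium.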